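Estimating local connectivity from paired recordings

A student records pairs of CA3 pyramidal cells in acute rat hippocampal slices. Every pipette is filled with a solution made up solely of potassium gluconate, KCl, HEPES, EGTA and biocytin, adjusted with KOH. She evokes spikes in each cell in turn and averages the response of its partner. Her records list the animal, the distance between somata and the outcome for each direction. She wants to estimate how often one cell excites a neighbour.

The usual calculation, connections divided by tested directions, is appropriate here.

That calculation needs an extra control when pipettes contain ATP and GTP. Solution escapes under positive pressure during the approach, and these nucleotides may suppress transmission between CA3 pyramidal cells before recording starts. This student's solution contains neither, so there is no pipette nucleotide to spill and no reason to add a comparison between solutions. She proceeds as follows.

1. Apply the same quality criteria to every pair. A direction counts as tested only if the source fired reliably and the target was quiet enough to reveal a small response. Exclude failed directions from both numerator and denominator.
2. Compare early and late sweeps for rundown, which can occur as this solution dialyses the cell. If responses fade, use the same early window for all pairs.
3. Average the target's voltage around the source's spikes. Accept responses with a short, consistent latency, a fast rise and a slower decay.
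4. Count directions separately. A pair tested both ways contributes two, and a reciprocal pair contributes two connections.
5. Calculate p = k/n, where k is the number of connections and n is the number of tested directions.
6. Obtain a 95% interval by resampling whole animals, recalculating p each time and taking the 2.5th and 97.5th percentiles. With few animals or few connections, treat this interval as rough.
7. Inspect the biocytin fills to confirm cell identity and see how much axon remains in the slice.

She reports the estimate with its counts, interval, internal solution, animal age, temperature and range of cell spacings. The ordinary limits of slice work apply, since cut axons and very weak responses cause some connections to be missed. Within those limits, the fraction is her estimate of local functional connectivity.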